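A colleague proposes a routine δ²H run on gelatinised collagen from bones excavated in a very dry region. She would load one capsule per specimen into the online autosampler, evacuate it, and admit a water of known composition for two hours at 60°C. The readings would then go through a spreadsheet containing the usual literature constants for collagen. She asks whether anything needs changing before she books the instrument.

**Review:** Replace the spreadsheet's exchangeable fraction. Literature values are typically 17–25%, whereas this treatment of such collagen gives around 6%, so she risks substantial overcorrection. Since findings vary from lab to lab, she should establish the figure on her instrument.

She needs a second capsule per specimen, equilibrated with water about 1000‰ away. Dividing the capsules' δ²H difference by α times the waters' difference gives f, where α is her stated fractionation factor. She should then correct each specimen as (δtotal − f × δex) / (1 − f), taking δex = α(δwater + 1000) − 1000.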